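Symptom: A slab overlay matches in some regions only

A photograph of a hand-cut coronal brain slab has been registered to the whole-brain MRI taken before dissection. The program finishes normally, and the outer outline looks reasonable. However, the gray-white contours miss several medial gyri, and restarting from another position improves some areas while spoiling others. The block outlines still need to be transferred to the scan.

Likely cause: The two sides of the face belong at different MRI depths. The hemispheres are thought to move past each other during slicing while the gap between them changes. A continuous, gently curved fit has to compromise, and stronger in-plane warping only reshapes the wrong anatomy.

Fix: Create a 3D mask for each hemisphere and repeat the registration with each in turn. After the rigid, affine, and in-plane stages, optimize in-plane and through-plane movement together at roughly 32 control points. Inspect the depth bound, and raise it if it is near 3 mm, because true displacement can be around twice that.

Join the results using T(x) = w(x)T_left(x) + (1 − w(x))T_right(x). Try a weight that declines smoothly from one on the left to zero on the right, adjusting the transition until the callosum lines up and nothing folds.

Check: Review both sides and the midline. If the gyral pattern still differs, search depth again. Be wary of local expansion or shrinkage far beyond 10%. Evidence for the blend comes from visual inspection, so confirm block positions using independent landmarks.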